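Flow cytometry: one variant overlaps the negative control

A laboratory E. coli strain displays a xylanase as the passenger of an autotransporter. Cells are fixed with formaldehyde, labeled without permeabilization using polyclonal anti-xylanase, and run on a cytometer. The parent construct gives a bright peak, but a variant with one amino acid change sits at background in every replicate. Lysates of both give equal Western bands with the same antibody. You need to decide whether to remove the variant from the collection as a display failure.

Keep the variant, and log it as undetected by this antibody. The cytometer measures antibody binding, which can depend on very few accessible epitopes even with a polyclonal. A single change can eliminate that binding while the passenger stays exported and functional, probably by altering its shape. The Western looks normal because it uses denatured protein. Collecting more events cannot distinguish this from failed export.

1. Start with protease accessibility, which bypasses the folded epitopes. Suspend intact, unfixed cells at 10^9 per mL and try 20 µg/mL proteinase K at 37°C. Find a time at which the parent passenger disappears and a protease-sensitive periplasmic control survives.
2. Digest the variant for that time, stop with PMSF, and blot treated and untreated samples with your usual antibody. A disappearing band indicates surface protein.
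3. If the band survives, repeat on permeabilized cells. Survival there too means the protein may simply resist the protease.
4. Add a triple FLAG tag to both passengers, near the C terminus if that is far from the change. Verify unchanged expression. Label intact cells for both tag and xylanase, alongside untagged and export-defective controls. Cells positive only for FLAG indicate displayed enzyme with hidden epitopes.
5. If your construct normally sheds its passenger, filter, precipitate and blot the medium. Correctly cleaved product without lysis supports export. Empty medium is uninformative for an anchored construct.

Accept export when digestion, tag labeling or shedding shows exposure, preferably two of them. Declare failure only if the variant is expressed, is digested only after permeabilization, and shows neither surface tag nor release. Leave disagreements open.

To investigate an exported variant's shape, compare its limited proteolysis time course with the parent's on an anti-FLAG blot. Different fragments support altered conformation. This staining failure is thinly documented and can depend on genetic background, so make all comparisons in one strain.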